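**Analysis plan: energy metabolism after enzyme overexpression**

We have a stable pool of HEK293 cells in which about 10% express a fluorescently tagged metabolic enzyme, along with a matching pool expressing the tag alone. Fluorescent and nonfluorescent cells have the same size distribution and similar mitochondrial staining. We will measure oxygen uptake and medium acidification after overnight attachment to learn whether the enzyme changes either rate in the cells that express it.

Each well's rate is the sum of its cells' contributions. When the rare cells are far larger than the rest, as neurons are in overnight adult rat dorsal root ganglion cultures, they can dominate that sum, and neuron-depleted sister wells may show purification to be needless. Our expressing cells match their neighbours in size and mitochondrial staining, so mixing would dilute their response roughly tenfold. We will therefore sort fluorescent cells from both pools as usual, seed equal numbers, and compare background-corrected rates per cell across independent sorts.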